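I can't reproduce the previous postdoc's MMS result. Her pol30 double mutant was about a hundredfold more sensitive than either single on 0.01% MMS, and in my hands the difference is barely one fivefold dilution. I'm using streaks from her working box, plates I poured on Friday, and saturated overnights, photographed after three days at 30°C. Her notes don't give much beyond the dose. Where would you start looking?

I'd start with the plates. MMS breaks down in agar over days, so Friday's plates may deliver well under 0.01%, and that can erase most of a synergy. Add MMS in the hood to agar cooled to about 55°C, use the plates within 24 hours, and try a newer bottle if yours is old.

After that, I'd suspect these:

- The double may have picked up a suppressor in the working box, since sick repair mutants often do. Go back to the −80°C stock, test three colonies, and confirm both mutations.
- Saturated cultures can respond differently from growing ones. Dilute back, grow for four hours or so, and match the densities at about OD 0.5.
- Three days lets slow growers catch up, so photograph on day two as well.

One experiment covers all of this. Spot wild type, both singles and both sources of the double on fresh 0, 0.005, 0.01 and 0.02% MMS, including log and saturated cultures and a rad52 or rad18 control if you have one. If fresh plates restore the gap, it was the dose. If only the freezer stock shows it, it was the strain.

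If neither does, remake the double by crossing and test several spores, because her isolate may have carried an extra mutation. It's also worth asking her which medium and plate age she used.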